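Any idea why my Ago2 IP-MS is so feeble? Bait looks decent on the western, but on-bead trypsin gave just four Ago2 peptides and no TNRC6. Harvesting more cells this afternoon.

My best bet is that antibody and protein A/G peptides are swamping a modest amount of Ago2. A western needs far less protein than good MS coverage does, and with only four bait peptides, missing TNRC6 tells you little. Snap freeze today's pellets and check the existing data before scaling up.

1. If IgG and protein A/G dominate the run (add them to the search database), crosslink the antibody, use fewer beads and elute before digestion. Elution in SDS without reductant, followed by SP3 or S-Trap cleanup, works well.

2. If the run is clean but weak, you probably have too little bait. Start from roughly 5 to 10 mg of lysate protein with 5 to 10 µg of antibody. Blot equivalent fractions of input and unbound material to check depletion, and aim for a stainable band near 97 kDa.

3. If you see polymer peaks spaced 44 Da apart, detergent is suppressing the signal. Finish with three washes without detergent or protease inhibitors, changing tubes for the last one.

4. If missed cleavages are common or Ago2 remains on the digested beads, digestion is the problem. RNA-loaded Ago2 is quite protease resistant. Denature in 6 to 8 M urea, reduce, alkylate and digest with Lys-C, then dilute below 2 M for overnight trypsin.

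The quickest bench test is to boil equal portions of beads from before and after digestion and run a stained gel and western. Little Ago2 beforehand points to yield, while plenty afterwards points to digestion.

To preserve TNRC6, lyse cold in about 150 mM salt and 0.5% NP-40 with protease inhibitors, and keep the IP to two hours, since it degrades readily. If Ago2 coverage improves but TNRC6 stays absent, blot for it in the input and IP and try another antibody.

As a fallback, run the SDS eluate into a gel and submit everything above about 75 kDa, which captures both proteins and excludes most reduced antibody.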